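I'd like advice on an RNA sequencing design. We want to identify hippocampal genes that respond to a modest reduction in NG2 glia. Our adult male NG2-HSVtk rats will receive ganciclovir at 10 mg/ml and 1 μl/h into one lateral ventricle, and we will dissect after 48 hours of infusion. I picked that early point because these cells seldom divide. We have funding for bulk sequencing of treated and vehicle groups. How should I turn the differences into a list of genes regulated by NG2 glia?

A quick gene list would label as responses to mild glial loss what are really changes in a severely injured hippocampus. In these rats, your regimen removes over 99% of hippocampal NG2 glia by 48 hours. Their low resting division rate describes undisturbed tissue and is no guide to that loss. Inflammatory cytokine expression climbs within a day, and by your endpoint roughly three quarters of hippocampal neurons are damaged or gone, with wide variation. Bulk expression will mix all these effects.

Results differ between labs, so do histology before paying for libraries. Infuse transgenic littermates with drug or vehicle for two days. Compare hippocampal density on the infused side, counting cells that show both NG2 and Olig2 to leave out pericytes. Assess neurons in the same animals.

Lowering the concentration to 0.5 mg/ml gives partial depletion at two days, but by seven it produces similar depletion and also kills neurons.

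For the design you sent, frame the analysis as the response to near-complete ablation with neuronal injury, and hold the sequencing order until your counts are in.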